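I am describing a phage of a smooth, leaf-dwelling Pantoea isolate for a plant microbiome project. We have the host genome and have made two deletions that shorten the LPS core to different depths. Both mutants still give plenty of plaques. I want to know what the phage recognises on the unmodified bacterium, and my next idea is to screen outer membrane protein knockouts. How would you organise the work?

The usual approach is to dismiss the core when truncations stay sensitive, but truncation also removes O-antigen. An uncovered protein may then support infection even though intact cells can only be infected through a core sugar.

Start by finding a gene that adds a core side branch. In Typhimurium this would be waaB, but you must identify a suitable gene for your own core. Delete it, confirm a wild-type O-antigen ladder on a silver-stained gel, and complement it. Also make ΔwaaL as a rough reference with a complete core.

Divide the branch mutant's titre by the wild-type titre, and truncation titres by the ΔwaaL titre. Assay binding on sensitive strains as well as resistant ones, initially using 0.01 phage per cell for 20 minutes. Adsorption equals 1 − (supernatant titre / cell-free control titre).

Resistance that complementation reverses shows that the branch is needed, while sensitivity excludes only that branch. Then test protein knockouts in smooth and rough cells. Evidence for this switch is narrow, so it needs checking in Pantoea.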